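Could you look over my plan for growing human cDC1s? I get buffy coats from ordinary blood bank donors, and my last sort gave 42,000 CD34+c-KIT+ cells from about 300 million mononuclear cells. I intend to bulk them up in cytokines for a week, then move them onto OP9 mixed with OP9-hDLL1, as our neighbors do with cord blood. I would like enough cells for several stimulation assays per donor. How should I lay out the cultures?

Skip the bulking week and replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs). Non-mobilized adult progenitors can fail to expand in cytokines alone and grow poorly on OP9-only stroma.

The day before sorting, seed round-bottom 96-well plates with 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-hDLL1 cells (30 Gy) per well. Use IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol. After 24 hours, rinse off loose feeders and add 1,000 freshly sorted progenitors per well. Supply FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 ng/mL each, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. Renew half the medium, with cytokines, every six to seven days, and harvest between days 14 and 21.

Expect around 100-fold expansion, roughly ten times the live yield on OP9/OP9-hDLL1, with a larger cDC1-like share. Sort before stimulating, because cDC2-like cells grow too.

Results vary between laboratories, so give a few of your 42 wells to OP9/OP9-hDLL1 and compare gated cDC1 counts.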